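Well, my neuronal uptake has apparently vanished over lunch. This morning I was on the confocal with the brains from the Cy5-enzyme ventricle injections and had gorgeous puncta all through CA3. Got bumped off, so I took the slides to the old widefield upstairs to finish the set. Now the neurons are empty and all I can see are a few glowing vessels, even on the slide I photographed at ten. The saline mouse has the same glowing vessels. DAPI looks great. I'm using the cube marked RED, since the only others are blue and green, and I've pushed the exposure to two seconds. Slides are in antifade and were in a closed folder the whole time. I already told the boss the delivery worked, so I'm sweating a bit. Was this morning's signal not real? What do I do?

This morning's signal was very probably real, and you're now looking through the wrong filter. On a scope with only blue, green and red cubes, RED is almost always for TRITC or Texas Red, exciting at roughly 540 to 580 nm. Cy5 excites near 650 and emits near 670, so even two seconds may show nothing. The vessels glow in the saline mouse too because they're autofluorescent, most likely from leftover red cells.

Put the slides back in the dark at 4 °C and check the numbers on the cube. You need roughly 620 to 650 nm excitation and 660 to 720 nm emission. Then beg ten minutes on the confocal and reimage the ten o'clock slide with the 633 or 640 laser, reloading the settings from this morning's file. Take saline CA3 at identical settings, since puncta in treated neurons and none in the control will rule out autofluorescent granules and give you the pair to show your boss. If the original field has faded, try an unimaged neighbouring section.

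If the confocal is booked solid, a widefield with a Cy5 cube and monochrome camera will do for the check, though you should finish the set on the confocal so the images are comparable. Sealed slides will keep for days, and there's no reason to retract anything.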